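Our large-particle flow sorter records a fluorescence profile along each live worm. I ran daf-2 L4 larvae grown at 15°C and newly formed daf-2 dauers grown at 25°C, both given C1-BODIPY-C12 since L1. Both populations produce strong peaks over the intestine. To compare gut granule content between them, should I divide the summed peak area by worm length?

Those peaks arise from whichever compartments hold the dye as the worm crosses the laser. Gut granules shine brightest in L4 larvae, while lipid droplets predominate in new daf-2 dauers, so dividing by length would still leave you comparing different organelles.

At each stage, run daf-2 beside daf-2; glo-4, which has no gut granules, keeping dye and gain constant. Inspect some worms microscopically too. Peaks that survive the mutation owe little to granules, while those that disappear probably came from them. Only the latter support a granule measurement.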